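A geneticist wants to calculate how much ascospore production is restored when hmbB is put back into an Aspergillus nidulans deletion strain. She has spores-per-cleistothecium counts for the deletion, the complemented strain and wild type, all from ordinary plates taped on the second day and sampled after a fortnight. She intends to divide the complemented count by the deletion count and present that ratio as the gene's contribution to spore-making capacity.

That ratio could exaggerate the contribution a hundredfold or more. Each count reflects capacity, reduced by unsuitable aeration and incomplete maturation. These reductions cancel only if strains share them, but taped and ordinary unsealed plates selectively stunt the deletion, which also fills slowly.

It follows that all three strains need unsealed 9 cm dishes holding 40–45 mL of agar. Calculate the ratio from normal-sized perimeter bodies at four to six weeks, reporting their rarity and falling viability separately. Evidence for this setup is modest, so verify it against both ordinary plate types.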